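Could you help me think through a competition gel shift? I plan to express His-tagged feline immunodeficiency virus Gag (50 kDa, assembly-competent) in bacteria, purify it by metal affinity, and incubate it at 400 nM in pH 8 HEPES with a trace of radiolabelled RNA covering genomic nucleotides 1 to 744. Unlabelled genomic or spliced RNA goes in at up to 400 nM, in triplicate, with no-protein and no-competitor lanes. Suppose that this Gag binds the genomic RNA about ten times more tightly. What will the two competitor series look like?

Unlabelled RNA competes by taking up Gag, and since each long RNA can bind several copies, 400 nM competitor is ample. Assembly-competent Gag could be partly aggregated beforehand, but to hide a tenfold preference, indiscriminate trapping would have to dominate binding. That would appear as label stuck in the wells and resisting both competitors. Nothing here suggests it, and modest aggregation would just lower the active Gag in both series.

Expect a largely shifted probe without competitor. Genomic RNA will progressively weaken that shift and restore the free band, probably almost completely at 400 nM. Spliced RNA will need severalfold more for the same effect, leaving more probe shifted at matching concentrations.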